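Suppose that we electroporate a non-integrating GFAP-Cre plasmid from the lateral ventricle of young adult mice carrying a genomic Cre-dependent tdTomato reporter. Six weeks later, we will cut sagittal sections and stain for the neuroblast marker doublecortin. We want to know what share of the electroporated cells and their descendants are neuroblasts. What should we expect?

Plasmid dilution is the obvious worry, but Cre alters the genomic reporter permanently, so daughters stay red.

A subtler issue is that delivery reaches only part of the tissue, and a lineage looks less productive than it is when members go unmarked. Feeding a label-inducing drug only to a nursing mouse understates a lineage in her pups, probably because little passes through milk. Likewise, adult ventricular electroporation mainly marks the ependymal layer and misses the neurosphere-forming lineage.

That omission misleads only when the marked cells are taken to represent the missed ones. Our question concerns the electroporated cells and their progeny, so untouched stem cells belong in neither numerator nor denominator.

Proceed with electroporation as planned. Divide the number of red, doublecortin-positive cells by all red cells in each animal. Expect most label to remain at the ventricular surface, with neuroblasts making up roughly 1–3%.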